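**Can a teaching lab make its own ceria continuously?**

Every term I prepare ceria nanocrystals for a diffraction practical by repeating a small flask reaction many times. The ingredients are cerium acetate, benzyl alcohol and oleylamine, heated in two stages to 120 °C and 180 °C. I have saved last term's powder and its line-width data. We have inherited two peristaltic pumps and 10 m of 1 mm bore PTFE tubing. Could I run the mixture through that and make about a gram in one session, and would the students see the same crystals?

**Best answer**

A gram should take about an hour of collection, provided that your second pump delivers water. Without a carrier, the reaction mixture blocks the heated tube.

Sending water into a 180 °C bath sounds like a mistake, and the usual instinct is to use less or hold it liquid under pressure. Here you should let it turn to steam. The working explanation is that the expanding vapour hurries the organic droplets along, clearing the passage as they react. Preventing the boiling might forfeit that.

For the feed, dry the cerium acetate and prepare it at about 0.05 M in a 7:3 volume mixture of benzyl alcohol and oleylamine. Deliver 2 mL/min of this and 1.5 mL/min of water to an unheated T-connector. Wind the downstream tubing into three 3 m coils, keeping the first at 120 °C, the second at 180 °C and the third cool. The far end stays open, tied into a vented collection flask behind a shield in the fume hood.

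You will collect an emulsion on top and yellow particles in the phase below. Clean the particles with ethanol and cyclohexane, and dry them.

There is no need to imitate the flask's holding times. On paper each coil takes around 40 seconds, but steam invalidates that number, so use a tracer and revise the lengths if the yield calls for it.

To check performance, change flasks every ten minutes and see whether the powder masses agree. Concentration × precursor volume × 172 g/mol gives a ceiling of 172 mg of ceria per fraction. Use thermogravimetry to discount water, ligand and carbonate, roughly 20% of the weight, before comparing.

Your students should see the same fluorite pattern with narrower peaks, since the crystals will be around 6 nm, about twice the usual batch size. Run last term's powder alongside, and use electron microscopy to confirm similarly shaped, unclumped single crystals.

Stay with the apparatus, because pressure pulses and long-term deposits have not been assessed. Do not assume it will suit other practicals involving moisture-sensitive reagents, volatile or water-miscible solvents, or exact timing.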